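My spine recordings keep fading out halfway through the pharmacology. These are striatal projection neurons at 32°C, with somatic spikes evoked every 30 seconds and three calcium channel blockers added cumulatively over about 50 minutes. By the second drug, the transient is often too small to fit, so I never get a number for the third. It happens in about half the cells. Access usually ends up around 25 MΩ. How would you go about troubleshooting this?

I'd suspect whole-cell rundown first. Run a few 50-minute vehicle recordings, imaging a neighbouring spine only at the start and end.

- If both fade, suspect washout. Use fresh, chilled internal with 4 mM MgATP, 0.4 mM GTP and 10 mM phosphocreatine, and discard cells whose access changes by over 20%.
- If only the repeatedly scanned spine fades, or its resting fluorescence climbs, suspect photodamage. Lower the power and take five to ten sweeps per condition.
- If neither fades, your blockers may simply be removing most of the signal. Average sweeps and measure a fixed window instead of fitting. Some blockers also shrink the dendritic spike, exaggerating their channel's share. That may not happen in your cells, so check with local voltage imaging before assigning shares.

Load for 20 minutes before baseline, and keep the small responses, since dropping them biases the result. The safest fallback is one blocker per cell, with time-matched controls.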